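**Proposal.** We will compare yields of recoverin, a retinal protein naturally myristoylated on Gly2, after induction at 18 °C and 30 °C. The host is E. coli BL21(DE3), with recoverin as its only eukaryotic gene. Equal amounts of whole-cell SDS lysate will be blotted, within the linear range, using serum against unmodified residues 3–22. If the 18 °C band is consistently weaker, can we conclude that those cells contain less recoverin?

**Review.** I paused over the use of one narrow probe to total a protein that can exist in two forms, since an unrecognised form looks like missing material. Antithrombin, for example, binds only some 3-O-sulfated motifs in heparan sulfate, so its binding can vanish while most of that modification remains. Likewise, at least one N-terminal peptide serum scarcely detects its myristoylated target, and more modification could then masquerade as lower yield.

That requires some of the protein to be myristoylated. E. coli has no N-myristoyltransferase, and this strain is given none, so the recoverin lacks myristate at both temperatures. A consistently weaker band does mean less recoverin. Run the comparison as proposed and rank the temperatures by band intensity.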